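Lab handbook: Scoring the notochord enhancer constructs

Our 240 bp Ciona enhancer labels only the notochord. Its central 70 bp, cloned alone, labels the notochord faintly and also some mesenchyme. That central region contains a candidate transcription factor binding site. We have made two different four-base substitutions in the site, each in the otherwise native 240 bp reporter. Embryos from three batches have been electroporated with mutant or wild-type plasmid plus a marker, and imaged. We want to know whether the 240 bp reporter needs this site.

Both mutations sit in the full, specific enhancer, with its native flanks and spacing. Trouble arises when an active core is taken as proof that the flanks can be changed, because a core that works alone may be silent between substituted flanks. This comparison relies on no such inference, so score it as ordinary site mutagenesis.

1. Count only normally developed, marker-positive embryos, because failed delivery or damaged tissue can mimic lost activity.

2. Hide the construct names and use one brightness threshold, so that expectations cannot decide faint cases.

3. Score notochord and other tissues separately, because a mutation can weaken expression or broaden it.

4. Divide notochord-positive embryos by embryos scored, and compare each mutant with wild type within its batch, because electroporation efficiency varies.

5. Check that both substitutions agree across batches, since two different replacements are unlikely to create the same accidental site.

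6. If both abolish expression, report that the site is required in the 240 bp reporter. If both reduce it, report that it contributes. Name the fragment, because that is the context you tested.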